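When does an experiment really begin? Take rat visceral fat, cultured with the hormone angiotensin II. Fat collected six hours after lights-on responds by turning down a gene for fat uptake. Fat collected at lights-on doesn't, despite identical culture, probably because a protein that relays the signal was scarce at collection.

Or take yeast given azide, which blocks respiration. Added straight to a growing culture, it sharply slows particles inside the cells. Wash the cells without sugar first, then give the same dose in glucose, and the slowing is much milder. Why washing protects them is unknown. In both cases, the result is partly settled before the treatment starts.

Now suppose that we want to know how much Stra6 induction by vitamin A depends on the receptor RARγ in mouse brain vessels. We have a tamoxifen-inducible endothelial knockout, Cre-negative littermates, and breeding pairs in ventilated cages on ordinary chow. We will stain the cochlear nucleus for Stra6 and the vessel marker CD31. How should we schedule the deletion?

These animals also reach the treatment with a past. For the fat it was the hour, and for the yeast the wash. For our mice it is weeks of vitamin-rich food acting on an intact receptor. The analogy can't say how long that matters, but here considerable Stra6 remains even seven weeks after deletion, probably as protein made earlier. We would underestimate dependence and credit other receptors with the remainder.

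Nor is a uniform history enough, since every knockout would carry the same bias. We must keep the target low, delete, and only then induce. Move dams to a vitamin A-free diet at embryonic day 14, and wean the pups onto it, checking their growth. At four weeks, give both genotypes 2 mg tamoxifen daily for three days. At five weeks, supply a matched diet with 14,000 IU/kg vitamin A. Collect at six, when control expression has returned, and compare the percentage of vessel length that stains strongly.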